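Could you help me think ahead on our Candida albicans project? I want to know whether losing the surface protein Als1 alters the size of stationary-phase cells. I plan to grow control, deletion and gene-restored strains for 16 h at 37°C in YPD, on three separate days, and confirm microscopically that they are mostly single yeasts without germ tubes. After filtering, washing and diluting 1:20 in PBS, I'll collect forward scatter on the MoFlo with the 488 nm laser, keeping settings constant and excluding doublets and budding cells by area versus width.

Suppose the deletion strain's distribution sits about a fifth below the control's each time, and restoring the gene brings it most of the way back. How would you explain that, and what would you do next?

Forward scatter depends on refractive index as well as size, but losing one surface protein is unlikely to alter bulk optical properties enough to cut the signal by a fifth. You are comparing the same cell form in the same buffer, and gating limits any contribution from Als1-mediated clumping or budding. The repeated shift and its rescue tie the effect to ALS1.

Next, I would measure cell dimensions on your microscope images to quantify the change, since scatter is not proportional to diameter, and follow growth curves to see when it arises. The best explanation is that losing Als1 makes stationary-phase cells smaller.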